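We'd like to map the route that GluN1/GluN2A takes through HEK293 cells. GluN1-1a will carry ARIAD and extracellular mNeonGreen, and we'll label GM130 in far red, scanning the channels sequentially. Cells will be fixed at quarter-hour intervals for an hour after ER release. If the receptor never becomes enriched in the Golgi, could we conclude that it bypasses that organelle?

Bleed-through is most people's first concern with colocalization, but your well-separated, sequentially scanned channels deal with it. The harder issue is that you would be treating failure to accumulate as failure to enter. Anything removed about as fast as it appears stays scarce, however much passes through. At repaired DNA breaks in yeast, new histones are installed with no rise in their characteristic acetyl mark, probably because it is rapidly taken off again.

Your equivalent of that erasure would be onward transport. A short Golgi visit could leave every image unenriched, and you would claim an unconventional route for a receptor taking the ordinary one. Export of only a small fraction could look the same. Bypass is possible, but this result wouldn't establish it, or even show that anything left the ER.

A flat curve would be unsurprising. GluN1/GluN2A can be on the surface by 60 minutes with no detectable GM130 enrichment, even though GluN1/GluN3A becomes enriched. This isn't consistent across labs, so establish it in your hands. Run GluN1/GluN3A at 0 and 30 minutes to test whether your imaging detects a rise. Then measure GluN1/GluN2A delivery by staining unpermeabilized cells with anti-mNeonGreen after 60 minutes, with and without 1 µM ligand. If both checks are positive, report surface delivery without detectable Golgi accumulation, and leave the route open.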